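A hasty reader of a blank dye test would say that a seawater sample holds no positively charged surfactants. Yet when two cartridge extracts are pooled, negatively charged surfactants from one can hide those from the other, probably by pairing with them before the dye can.

A vaccine potency assay misleads in the opposite direction. The preservative thimerosal follows the sample onto the detection plate and lowers the signal, possibly by damaging proteins there. Since less signal means more antigen, potency can be overstated. In both cases, something travelling with the target weakens the detector's response.

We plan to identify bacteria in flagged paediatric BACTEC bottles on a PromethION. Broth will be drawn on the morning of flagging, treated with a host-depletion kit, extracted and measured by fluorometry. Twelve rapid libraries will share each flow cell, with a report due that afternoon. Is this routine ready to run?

Each extract reaches a delicate detector with whatever its preparation leaves behind, and such leftovers can silence a plentiful target. Here any depletion residue corresponds to the preservative, and pooling exposes every sample to it. Lost pores would make infected bottles look empty.

Depleted BACT/ALERT extracts can kill MinION pores, probably through carryover. For our bottles and instrument this is a suspicion, so the plan needs revising and piloting. A matched reference helps the vaccine assay but cannot restore pores. Culture usually leaves only 30–40% human sequence, so depletion offers about 1.6-fold more data at the risk of the run.

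1. Extract 1–1.5 mL of untreated broth with the BiOstic inhibitor-removal kit.
2. If A260/230 is below 2.2, clean with 1.8× AMPure XP beads and remeasure. Pool nothing that stays impure.
3. Watch pore survival and measure the human fraction in a few pilot bottles.
4. Remove human reads computationally.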